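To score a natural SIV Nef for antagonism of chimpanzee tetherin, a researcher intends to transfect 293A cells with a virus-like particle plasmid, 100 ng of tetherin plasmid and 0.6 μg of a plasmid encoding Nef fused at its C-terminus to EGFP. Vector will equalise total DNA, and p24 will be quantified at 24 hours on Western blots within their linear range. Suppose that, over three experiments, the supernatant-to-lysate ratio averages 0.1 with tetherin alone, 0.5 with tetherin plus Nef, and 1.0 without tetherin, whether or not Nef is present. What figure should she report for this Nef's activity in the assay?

Let's walk through what we put on the cells and ask what else it could do. The obvious passenger is EGFP, which at about 27 kDa is nearly as large as Nef. Could it get in the way? Nef needs its N-terminal myristate to reach membranes, and it uses its core and a flexible loop to engage tetherin's cytoplasmic tail and the AP-2 adaptor. A C-terminal fusion leaves the myristoylation site free and that loop intact, and such fusions generally retain Nef's trafficking functions. We also see a fivefold rescue, so the protein is clearly working. The tag might shift its potency somewhat, but nothing here suggests a large effect, and we are scoring this construct at this dose.

Next comes the 0.6 μg of plasmid. Could the DNA load, or the protein it makes, boost release by itself or make cells leak p24? Vector equalises the DNA, and without tetherin the ratio is 1.0 with or without Nef, which argues against either effect. Promoter competition could lower tetherin expression, but it would have to be substantial to mimic a fivefold rescue, and these are ordinary cotransfection amounts that give us no particular reason to expect that.

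Finally, we have the harvest and the blot. Dividing supernatant by lysate corrects for differences in Gag expression, the bands are within the linear range, and consistent handling losses cancel when we compare conditions.

We can therefore take the numbers as they stand. Tetherin lowers release from 1.0 to 0.1, and Nef recovers 0.4 of that lost 0.9. She should report that Nef-EGFP restores release to 50% of the tetherin-free level, a fivefold increase over tetherin alone. If her activity scale sets tetherin alone to zero, the figure is about 44% rescue, and she should state that definition along with the plasmid doses.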